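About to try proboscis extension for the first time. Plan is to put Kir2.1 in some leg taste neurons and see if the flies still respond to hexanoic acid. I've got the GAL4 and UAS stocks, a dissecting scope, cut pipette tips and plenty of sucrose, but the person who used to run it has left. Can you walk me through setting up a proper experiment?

Get wild-type flies responding reliably first, while you cross GAL4 to UAS-Kir2.1 and each parent to your background strain as controls.

- Starve females aged three to seven days for about 24 hours on wet tissue.
- Aspirate each into a cut tip with the head and forelegs free. If that's awkward, chill them briefly and glue their backs to a slide. Allow one to two hours of recovery in a humid box.
- Let them drink water until satisfied, and exclude any that keep extending to it.
- Touch the foreleg tarsi for a second or two with a tissue wick of freshly mixed 1% hexanoic acid in water, avoiding the labellum. Give three trials a minute apart, rinsing between, and count only full extensions.
- Finish with 100 mM sucrose to check responsiveness.

Aim for 30 flies per genotype over three days, scored blind. Compare each fly's response fraction by Kruskal-Wallis and Dunn's tests, requiring a difference from both controls.

If your driver includes sweet neurons, silencing may abolish the sucrose response too, so don't exclude those flies for failing it. Expect weaker responses to acid than sugar, and starve longer if controls barely respond. Should smell be a concern, remove the antennae and palps two days beforehand. For sickly Kir2.1 flies, add tub-GAL80ts and induce adults at 30 °C for two days.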